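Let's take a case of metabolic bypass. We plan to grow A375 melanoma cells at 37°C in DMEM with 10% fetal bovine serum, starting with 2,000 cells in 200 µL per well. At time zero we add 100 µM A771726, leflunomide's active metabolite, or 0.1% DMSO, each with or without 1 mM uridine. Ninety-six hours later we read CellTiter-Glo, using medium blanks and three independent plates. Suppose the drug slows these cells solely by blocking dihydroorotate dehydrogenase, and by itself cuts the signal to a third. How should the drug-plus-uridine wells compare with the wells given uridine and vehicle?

Dihydroorotate dehydrogenase lies upstream of UMP in de novo pyrimidine synthesis. Uridine enters through nucleoside transporters and is phosphorylated directly to UMP, supplying uridine, cytidine and thymidine nucleotides downstream of the block. If this enzyme is the drug's only relevant target, adequate uridine should restore growth.

One concern is whether a single addition lasts four days. Each well receives 200 nmol. Even if the culture reaches roughly 50,000 cells, each needing some tens of femtomoles of pyrimidine, incorporation consumes only a few nanomoles. Uridine is chemically stable under these conditions, although cellular or serum enzymes can cleave some to uracil. Since tens to about a hundred micromolar generally supports salvage, around 90% or more would have to disappear before rescue faltered. That is unlikely with so few cells.

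CellTiter-Glo measures ATP, so another possibility is that the drug lowers ATP per cell despite restored division. The enzyme does feed electrons to ubiquinone, but its contribution is small beside the main respiratory inputs, and glycolysis also continues. Any effect of 1 mM uridine itself is shared by the comparison wells.

The drug-plus-uridine wells should therefore give approximately the same blank-corrected signal as the uridine-plus-vehicle wells, close to 100% instead of 33%. If uridine alone leaves growth unchanged, that is about three times the drug-only signal. A large remaining deficit would call the single-target assumption into question, since uridine exhaustion would be a poor explanation.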